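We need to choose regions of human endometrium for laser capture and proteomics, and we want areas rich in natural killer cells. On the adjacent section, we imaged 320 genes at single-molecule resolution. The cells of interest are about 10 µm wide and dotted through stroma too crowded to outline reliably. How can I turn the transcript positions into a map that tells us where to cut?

The natural first move is to lay down a 10 µm grid, extract expression components, and cut wherever the one led by GNLY is strongest. With so few molecules per square, that component may represent GNLY alone, and you would spend your tissue on one gene's hotspots.

Run independent component analysis at 10, 20, 30, 40, 60 and 90 µm instead. It can separate cell types that share a square. For each grid, keep squares with at least five transcripts, normalize all genes with sctransform, and fit about 100 components. Orient their strongest weights positively and keep those with kurtosis over 3.

Now tally each component's contributors, meaning genes loading at least three standard deviations from its mean. See where components with one contributor, or at most three, become abruptly common, and work safely above that width. Expect roughly 40 µm, although endometrium may differ.

Cut where a component combining several markers, such as GNLY, NKG7 and NCAM1, has high weights. These regions will be enriched for natural killer cells but still mixed.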